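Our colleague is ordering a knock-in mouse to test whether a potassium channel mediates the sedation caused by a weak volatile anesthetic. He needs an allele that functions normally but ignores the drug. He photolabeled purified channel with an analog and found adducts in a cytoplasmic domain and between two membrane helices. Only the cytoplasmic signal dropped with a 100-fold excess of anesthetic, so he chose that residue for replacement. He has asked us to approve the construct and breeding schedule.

The order should wait until the allele is shown to remove drug sensitivity in cells. Otherwise, normal sedation in the mouse could wrongly clear the channel.

The discarded membrane site is still unresolved. A weak anesthetic can leave real sites labeled when the analog outbinds it or fits alongside it, although the frequency of this is unknown. Protection also does not establish that the cytoplasmic site affects gating.

He should measure labeled/(labeled + unlabeled) peak area at 3, 10, 30 and 100 μM analog, looking for early saturation, and repeat competition at the lowest measurable dose. If the membrane site saturates reproducibly and structures or simulations show a pocket, it should advance even without protection. If deleting the cytoplasmic domain spares the drug response, that site should be demoted.

He should then dock anesthetic and analog in the drug-stabilized state, allowing for a pocket 5–11 Å from the adduct, and record baseline currents and drug responses from lining mutants. A partial loss may mean that the mouse needs a second site changed.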